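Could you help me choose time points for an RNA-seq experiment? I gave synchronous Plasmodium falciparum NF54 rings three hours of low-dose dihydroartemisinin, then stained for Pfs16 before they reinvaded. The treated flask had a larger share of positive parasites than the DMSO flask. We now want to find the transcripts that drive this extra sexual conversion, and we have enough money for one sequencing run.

Before booking the run, establish that there are extra gametocytes. In the cycle when rings receive dihydroartemisinin, Pfs16 positivity can climb without detectable extra sexual development, so you could end up sequencing a drug response and calling it conversion. Evidence for this is limited, so test your own line.

Repeat the pulse on day 0 at a dose most parasites survive in a parallel unblocked culture. Wash, then add N-acetylglucosamine to stop multiplication. Measure each flask's parasitaemia on day 1, before rupture. On day 4, count only clearly D-shaped or elongated gametocytes per red cell on Giemsa smears.

Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. Inspect gametocytaemia itself too, since losing parasites from the denominator can raise the rate. Smear both flasks again later for delayed forms. A gexp02 reporter, if available, helps reveal cells that converted and then died.

Design the sequencing around conversion only if morphology or an independent reporter confirms the rise. Otherwise, the phenotype you have to explain is increased Pfs16 positivity.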